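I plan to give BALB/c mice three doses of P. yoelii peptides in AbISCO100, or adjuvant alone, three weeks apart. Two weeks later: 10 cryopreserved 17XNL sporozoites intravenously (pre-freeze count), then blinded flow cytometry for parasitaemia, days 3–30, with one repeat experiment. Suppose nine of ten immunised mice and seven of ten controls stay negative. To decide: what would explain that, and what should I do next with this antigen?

I start with what one of those sporozoites goes through. It is dissected from a salivary gland, counted, frozen, thawed and diluted, then waits in a tube and syringe while its infectivity declines. After injection it must still reach the liver, cross the sinusoid, invade a hepatocyte and develop for about two days. Ten fresh P. yoelii sporozoites can infect BALB/c mice, but freezing commonly removes most of the infectivity, even among parasites that look intact. My pre-freeze count of ten might therefore be worth roughly one or two fresh parasites, each with only a modest chance of success.

The controls fit that picture. If successful infections follow a Poisson distribution, 70% staying negative implies about 0.36 per mouse, or one per thirty sporozoites counted. Most mice, in either group, would have stayed negative without any immunity. One infection against three is entirely compatible with chance, with a two-sided Fisher's p of about 0.6, although it is also compatible with useful protection.

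Could the adjuvant have protected both groups? Innate activation can suppress liver stages, but it should have largely faded after two weeks, so I rank this well below freezing damage. I also doubt that I am missing infections, because one successful liver stage releases thousands of merozoites, and 17XNL should become obvious well before day 30.

I would read this as a failed challenge that leaves the antigen untested, and I would neither advance nor drop it, nor repeat the same dose. First I would titrate the frozen lot in naive mice, perhaps at 100, 300, 1000 and 3000 sporozoites, with a fixed, short interval from thaw to injection. Roughly 100 would give 95% infection on my estimate, but that estimate is loose. Alternatively, I could use about 100 fresh sporozoites. Then I would challenge newly immunised mice with a dose that infects essentially all controls, adding a naive group and scoring both sterile protection and time to patency.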